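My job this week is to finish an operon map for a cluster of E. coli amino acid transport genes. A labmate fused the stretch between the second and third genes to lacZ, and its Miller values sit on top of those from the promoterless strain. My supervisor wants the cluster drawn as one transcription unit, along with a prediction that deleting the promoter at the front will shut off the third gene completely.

That prediction requires the stretch to be silent, which I don't yet know. Inserting DNA can lower a reporter's background, so a real weak promoter may only bring the reading back to the promoterless value, however tight the replicates.

I need the same fragment with every candidate −10 element disabled by one substitution, such as adenine to thymine at −11 for sigma-70. I will assay both versions together and subtract mutant from intact. A reproducibly positive difference puts an internal promoter on my map. Until then, I will mark the stretch unresolved and withhold the prediction.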